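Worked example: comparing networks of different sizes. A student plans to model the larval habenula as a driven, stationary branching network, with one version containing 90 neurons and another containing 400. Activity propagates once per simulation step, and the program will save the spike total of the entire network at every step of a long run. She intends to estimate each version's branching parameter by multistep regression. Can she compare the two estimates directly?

She can. Unequal counts are a concern in habenula calcium imaging, where estimated m falls as neurons are left out, and in simulated lattices, where summing a small, fixed subset's spikes into slow frames biases it downward. Her output includes every neuron at the model's own time step, so no cells are missing and no steps are merged. Trimming the larger network to 90 cells would only discard information. She should compute the regression slope r(k) at each lag k, fit r(k) = b × m^k to each complete record, and compare the estimates with their usual confidence intervals.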